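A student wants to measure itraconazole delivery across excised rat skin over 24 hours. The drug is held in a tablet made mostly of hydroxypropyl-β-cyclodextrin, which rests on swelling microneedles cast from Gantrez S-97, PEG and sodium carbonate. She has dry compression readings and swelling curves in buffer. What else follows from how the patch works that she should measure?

Dry compression describes needles before wetting, and buffer swelling omits the tablet. During wear, however, the gel meets concentrated cyclodextrin, which can make Gantrez/PEG leave tips in skin. Integrity therefore depends on the pair.

Run the complete patch in skin for 24 hours, alongside one with glucose replacing cyclodextrin. Inspect skin and arrays under magnification before wiping, and calculate 100 × tipless needles / original needles. Loss only with cyclodextrin suggests incompatibility, so switch to citric-acid-crosslinked PVA/PVP. Evidence is limited, so check that pairing too before comparing delivery.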